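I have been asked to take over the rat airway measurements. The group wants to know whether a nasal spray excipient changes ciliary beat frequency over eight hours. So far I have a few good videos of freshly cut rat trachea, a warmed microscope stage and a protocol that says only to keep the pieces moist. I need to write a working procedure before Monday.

My first thought was phosphate-buffered saline, but mouse tracheal cilia slow in that over several hours. What they need alongside sodium chloride is potassium and glucose. They can keep going for twelve hours without added calcium, magnesium or buffer.

My candidate bath is therefore 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter, used from dissection onward and held at 37.5 °C without added CO₂. I will keep the tissue out of cold saline, which quickly stops many cells.

The mouse evidence is thin, and I cannot assume it carries over to rats. I will first run all eight hours alongside L-15 with 10% fetal bovine serum, checking frequency, beating cells per field, bead flow, viability and pH. If the excipient shifts pH, I will need a buffer.

I should not expect a flat baseline either. Mouse cilia speed up by roughly a third during a long day with glucose, which could conceal mild inhibition. Each treated piece will get an untreated partner from the same rat, filmed at the same hour.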